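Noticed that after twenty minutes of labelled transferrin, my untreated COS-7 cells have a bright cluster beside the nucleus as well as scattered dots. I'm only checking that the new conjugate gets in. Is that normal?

Yes, that's normal, and your conjugate is getting in. The scattered dots are mostly early endosomes, and the bright cluster is the recycling compartment, which sits beside the nucleus and is prominent in COS-7 cells. Twenty minutes is enough to fill both, so you can go ahead and use it.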